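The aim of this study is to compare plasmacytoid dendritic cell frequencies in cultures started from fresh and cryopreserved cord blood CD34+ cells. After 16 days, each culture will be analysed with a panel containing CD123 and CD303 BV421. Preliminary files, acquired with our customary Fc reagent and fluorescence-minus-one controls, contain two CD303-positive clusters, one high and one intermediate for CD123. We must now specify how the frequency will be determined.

Before staining, we will incubate cells with both human IgG and TruStain FcX, initially 2.5 µL each in 50 µL, for 15 minutes at room temperature, with no wash afterwards. Intermediate cells can hold CD303 antibody nonspecifically, probably via CD64, even after customary blocking. Controls omitting that antibody cannot expose this.

We expect the pairing to nearly erase intermediate staining and preserve it on CD123-high cells. As this is not widely validated, we will run unblocked and singly blocked aliquots alongside. Frequency will be gated CD123-high cells retaining CD303 divided by live cells.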